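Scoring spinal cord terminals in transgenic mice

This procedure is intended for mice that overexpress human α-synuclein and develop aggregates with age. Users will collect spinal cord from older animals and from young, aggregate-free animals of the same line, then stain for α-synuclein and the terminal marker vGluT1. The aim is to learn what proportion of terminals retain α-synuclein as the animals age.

1. Stain adjacent sections with Syn1 and Syn9027, which bind separate α-synuclein sites. In mouse basolateral amygdala a month after striatal fibril seeding, they label about a quarter and three quarters of vGluT1 terminals, respectively, despite similar dimming. That may not carry over to transgenic cord, but would make a single count misleading.
2. Select terminals by vGluT1 alone, so dim ones are included.
3. Divide intensities by each antibody's young-animal mean and apply several common cutoffs above background, to expose scoring effects.
4. Report intensity and positive fraction for both, dropping one only if they agree throughout.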